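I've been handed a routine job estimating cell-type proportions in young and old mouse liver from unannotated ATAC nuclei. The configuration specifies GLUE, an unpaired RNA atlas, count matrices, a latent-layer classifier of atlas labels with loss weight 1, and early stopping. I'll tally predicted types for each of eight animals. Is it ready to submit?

One setting lets the reference's labels shape a space that a different measurement also has to inhabit. Making categories distinct for one measurement needn't help place the other, and can hinder it, probably by weakening the correspondence between them.

Here the atlas would look crisp, while my tallies would absorb any extra ATAC mistakes. Confusion between Kupffer cells and other macrophages could shrink a real age difference or credit it to the wrong population. Without ATAC annotations, I'd have no score to warn me.

It needs an edit first. RNA supervision of this sort rarely improves transfer, and GLUE tends to get worse even on shared types. I'd want a gain on independently labeled ATAC nuclei before accepting it. I'll set the weight to zero, keep the counts, and integrate. Then I'll fit a 30-neighbor classifier to the atlas embedding and tally its calls for each animal.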